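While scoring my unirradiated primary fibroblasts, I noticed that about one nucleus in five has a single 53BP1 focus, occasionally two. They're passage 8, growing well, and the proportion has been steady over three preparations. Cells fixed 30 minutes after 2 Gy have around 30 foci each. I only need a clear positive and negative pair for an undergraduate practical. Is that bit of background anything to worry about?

No, that's normal. Healthy primary fibroblasts often have a focus or two, many of them 53BP1 nuclear bodies in G1 cells, marking damage carried over from the previous round of replication. Against 30 foci after 2 Gy, your students will have no trouble telling the samples apart.

Have them count foci in about 50 nuclei per coded slide, or call a nucleus positive at five or more foci. Set the imaging exposure on the irradiated sample and keep it for both, since spontaneous foci are often larger and brighter.

Background rises as fibroblasts approach senescence, so freeze some vials now for next year's class.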